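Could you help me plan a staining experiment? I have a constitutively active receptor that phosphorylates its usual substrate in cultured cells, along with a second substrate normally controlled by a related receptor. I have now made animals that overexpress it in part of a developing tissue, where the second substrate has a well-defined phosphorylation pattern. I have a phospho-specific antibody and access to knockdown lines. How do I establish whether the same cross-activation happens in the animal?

Plan for a decrease as well as an increase. Your stain will show the transgene's direct output plus whatever endogenous signal survives. An abundant receptor can occupy a partner that its relative needs, pushing the total below normal. Unstimulated cultures conceal this because they have almost nothing to lose.

1. Identify everything the pathways share, particularly co-receptors that you are not overexpressing.

2. Make separate predictions for the two contributions. Expect a net fall if a partner is scarce and the usual substrate keeps the transgene from phosphorylating the second one. Weak expression or plentiful partner makes a fall less likely, while scarcity of the usual substrate favors a rise.

3. Mark where the driver is actually active. Look for losses where staining is normally bright and gains where it is faint. Normal staining outside that domain shows that the antibody worked. Knock down the related receptor to see what real loss looks like.

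4. Supply extra shared partner, both with the transgene and alone. This is the key test of titration. Look for recovery, possibly beyond normal, that the partner alone cannot explain.

5. Deplete the usual substrate, with and without the transgene. Strong extra signal only in the combination points to substrate competition. Choose knockdown or a protein null, since a missense protein might still compete.

6. Add knockdown of the related receptor to that combination. Signal that persists supports direct phosphorylation by your receptor.

7. Stain mutants lacking your receptor before claiming that it normally restrains the other pathway. Overexpression cannot establish that.

The evidence for this kind of suppression is limited and qualitative, so quantify several animals and try a second driver. Even rescue leaves titration an inference, because more partner could simply make your transgene more active. Finally, examine each stage separately, since an early drop does not rule out a later gain.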